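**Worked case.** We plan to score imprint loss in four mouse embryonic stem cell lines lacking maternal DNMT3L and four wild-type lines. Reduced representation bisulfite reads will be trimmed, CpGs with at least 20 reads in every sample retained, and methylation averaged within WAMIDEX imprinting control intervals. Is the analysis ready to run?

One step treats an approximate description as an exact test of membership. That excludes true cases at the margins, much as requiring 50% viral inhibition overlooks an antibody whose real effect plateaus at 35%.

Here the excluded cases are imprinted CpGs beside or between intervals, so an affected locus could appear spared or barely sequenced.

The plan needs another step, because catalogue boundaries can divide or clip the real region and discard nearly all of a well-covered signal. Before averaging, plot all covered CpGs, including gaps and 1–2 kb flanks. Merge or extend where adjoining sites show about 50% methylation in wild type and severe loss across mutants. Avoid uniform padding, which can add nonimprinted DNA. Fix the boundaries for all eight lines, and report scores and CpG counts before and after revision.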